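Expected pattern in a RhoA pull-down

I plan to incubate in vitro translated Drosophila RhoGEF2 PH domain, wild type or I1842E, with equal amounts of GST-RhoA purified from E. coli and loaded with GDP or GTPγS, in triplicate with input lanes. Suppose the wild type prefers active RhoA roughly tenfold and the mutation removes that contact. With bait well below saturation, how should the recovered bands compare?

Let's start with what a GTPase pull-down relies on. It was built around soluble effector domains that recognise the switch regions and stay bound through washing. Our PH domain is playing the same role, and bacterial RhoA needs no lipid tail to present that surface.

We also need the bait to keep its nucleotide. Translation lysate contains GTP, but exchange is slow with magnesium present, and our prey lacks the catalytic DH domain. A short, cold incubation should preserve the difference.

Could the PH domain stick to GST instead? Every lane has the same GST, so sticking would add a common background without creating a nucleotide preference. It would have to rival specific binding to hide the pattern, and nothing here suggests that. A GST-only lane would measure it. Finally, PH contacts can be weaker than classic effector contacts, so we should wash briefly to preserve the signal.

Below saturation, recovery roughly tracks affinity. Relative to input, we expect wild type with GTPγS-RhoA to give the strongest band, roughly tenfold above wild type with GDP-RhoA, or somewhat less if background contributes. I1842E should give faint, similar bands with both nucleotides, around or below the wild-type GDP level.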